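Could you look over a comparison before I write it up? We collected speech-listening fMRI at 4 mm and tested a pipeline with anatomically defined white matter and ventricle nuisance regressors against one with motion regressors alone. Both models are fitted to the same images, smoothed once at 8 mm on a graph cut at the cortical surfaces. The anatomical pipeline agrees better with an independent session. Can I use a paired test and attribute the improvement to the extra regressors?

Yes, go ahead. Equal FWHM misleads when one smoother is confined by anatomy and the other is free, because the confined one averages fewer voxels and may win through weaker smoothing. Your models share the same smoothed images, so spatial averaging is identical and a noise-matched Gaussian would add nothing. Score both with the same reference, mask and threshold, subtract the scores within each participant, and report the paired test with the mean difference and its confidence interval. A clear gain supports the extra regressors under this preprocessing.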